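How do you know that a cell made the molecule you find on it? Immunologists put single cells into tiny open containers that trap secreted antibody. During loading, however, all the containers share one bath. Antibody from a busy cell reaches another cell's trap, and a non-secretor comes out positive.

Now think of a plant root making a fluorescent protein meant to stay within an internal compartment. Some remains free, for reasons that aren't settled, and crosses into adjoining cells, which appear to express the gene. In both cases, the signal covers more ground than its producers do.

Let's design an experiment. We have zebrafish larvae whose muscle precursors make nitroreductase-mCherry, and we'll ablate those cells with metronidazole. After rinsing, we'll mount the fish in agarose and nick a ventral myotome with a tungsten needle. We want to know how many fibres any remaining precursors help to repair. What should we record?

Start by finding the producers. They're the precursors, and we've just killed them, giving their mCherry a way out. Our counterpart to the open container, or the adjoining root cell, is the nicked fibre. If we count everything red, we'll credit survivors with work they never did and think our ablation weaker than it was.

In roots, the protein's position within a cell helps expose the impostors. Here our clue is timing, something the analogy couldn't have told us. After ablation, wounded fibres can go red in hours and then fade, probably through uptake. No fusion is needed, now or earlier.

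So record each fibre's history. Take stacks before the nick, a few hours after it and daily for three days, including vehicle fish and unwounded myotomes. Set aside fibres already red and the early faders, and report how many. Count only those gaining persistent label from about one to two days.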